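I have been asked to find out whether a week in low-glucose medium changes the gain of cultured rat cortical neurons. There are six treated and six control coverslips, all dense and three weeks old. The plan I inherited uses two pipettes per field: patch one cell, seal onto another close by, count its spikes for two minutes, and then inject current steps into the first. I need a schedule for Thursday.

My spike count would fall just when the field is disturbed. Bringing in a pipette and sealing mechanically sets off a spreading calcium rise, and neighbors that join it fire more readily for minutes. I could mistake that for an effect of glucose. Filling the tip with bath solution won't prevent it, and input resistance won't reveal it.

I'll therefore leave 10 minutes after the last seal or failed attempt in both groups before collecting anything, spike counts included. Five is the minimum. Recovery times are only roughly known, so I'll check pilot cells against their pre-approach gain.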